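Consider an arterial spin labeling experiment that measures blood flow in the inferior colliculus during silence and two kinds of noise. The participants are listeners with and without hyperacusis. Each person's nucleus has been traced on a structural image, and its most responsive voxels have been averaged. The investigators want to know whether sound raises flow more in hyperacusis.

Each voxel mixes nucleus, vessels and neighboring tissue, and the outline determines which voxels compete for selection. Write measured response = true response + b(group, outline, selection). The group difference therefore contains b(patients) − b(controls), which need not be zero.

Measure everyone with blinded tracings and a common template, holding the selection rule fixed. Subtracting within each person removes the true response, so comparing these remainders between groups tests for unequal outline effects, without revealing which outline is right. Vary selection separately. Evidence on the bias's size is sparse, so claim only differences that persist across outlines.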